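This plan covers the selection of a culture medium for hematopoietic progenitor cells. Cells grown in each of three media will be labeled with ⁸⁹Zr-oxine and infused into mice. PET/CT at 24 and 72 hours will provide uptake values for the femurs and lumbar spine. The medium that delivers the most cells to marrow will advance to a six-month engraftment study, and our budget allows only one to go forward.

Ranking on raw skeletal uptake could select the medium whose cells die fastest, because their released zirconium deposits in bone. Death rates may differ among media, so subtracting one shared control would not repair the ranking.

All mice used for ranking will therefore receive deferoxamine to promote excretion of released metal. We will give 50 mg/kg intramuscularly 30 minutes before infusion, then three times daily through the 72-hour scan. Each medium will also have an unchelated group to estimate its removable background. Beforehand, we will verify that live cells from each medium retain label equally in chelator and buffer, using lysed cells as a release control.

The primary endpoint will be skeletal uptake under chelation, supported by separate counts of marrow and bone. Mice given free ⁸⁹Zr with and without deferoxamine will indicate residual background. A medium whose advantage vanishes with chelation will not advance on that basis.

Evidence for this regimen is limited, iron depletion could affect progenitors, and retained label does not establish viability. We will therefore confirm live donor cells in marrow, with and without chelation, before committing.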